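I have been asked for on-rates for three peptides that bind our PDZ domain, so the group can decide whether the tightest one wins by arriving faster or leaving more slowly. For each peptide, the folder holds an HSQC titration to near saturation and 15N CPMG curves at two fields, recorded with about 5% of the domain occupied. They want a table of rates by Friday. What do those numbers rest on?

Since kon = koff/Kd, I need Kd right first. Even short peptides can switch between bound conformations, raising the bound R2. An equal-R2 fit compensates by shrinking the bound population, pB, potentially inflating Kd tenfold despite correct shift differences. That evidence comes from one domain, so I'll check our titrations for peaks that stay weak near saturation. Then I'll fix pB from each titration Kd and the sample concentrations, float both states' R2 values, and take koff = (1 − pB)kex. I'll trust only rankings that survive both fits.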